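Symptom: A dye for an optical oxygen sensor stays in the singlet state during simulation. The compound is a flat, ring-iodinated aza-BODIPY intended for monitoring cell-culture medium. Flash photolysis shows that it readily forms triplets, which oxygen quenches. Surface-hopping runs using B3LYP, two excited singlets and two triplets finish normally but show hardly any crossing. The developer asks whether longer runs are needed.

The lowest ππ* states of a planar iodinated dye are typically coupled by just a few cm⁻¹, despite the heavy atom. Most of the spin–orbit strength connects them to iodine lone-pair (nπ*) states, perhaps 2 eV higher. Longer runs cannot restore partners that were left out.

Rebuild the state list before extending the time. Obtain ADC(2) singlets and triplets high enough to capture each iodine's nπ* states and the lowest C–I σ* states. Recognize the former by their orbitals and their nearly equal singlet and triplet energies. Compare B3LYP, BHLYP and M06-2X against this reference with an identical basis and pseudopotential, and keep only a functional that places both groups reasonably. Then restart with the strongly coupled states included.

Avoid merely adding B3LYP roots. Its charge-transfer error can lower nπ* energies by 1 eV or more, so extra triplets could appear for the wrong reason.

This remedy has little direct testing outside ordinary iodinated BODIPYs. Verify it by inspecting your dye's couplings at planar, relaxed and bent geometries.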